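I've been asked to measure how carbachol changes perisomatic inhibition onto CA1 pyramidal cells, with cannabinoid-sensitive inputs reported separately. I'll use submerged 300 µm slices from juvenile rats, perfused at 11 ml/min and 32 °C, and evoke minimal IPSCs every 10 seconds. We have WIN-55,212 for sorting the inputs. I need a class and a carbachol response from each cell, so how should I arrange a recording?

Each IPSC will come from whichever axon lies beside my electrode, so I won't know its class until I test it. The habit is to treat WIN as irreversible and give it last. Then I'd be classifying an input that carbachol had already altered, and I'd spend time on cells before knowing what they were.

At this flow and temperature in juvenile rat CA1, I can classify first. After a 5-minute baseline, I'll give 1 µM WIN for 2 minutes and stop, even if the amplitude is still falling. Sensitive inputs drop by about 40% and recover after roughly 5 minutes of plain washout, so I need no CB1 antagonist.

Only a few noisy sweeps will cover the dip. I'll average them, failures included, and compare that mean with baseline windows of equal length.

The step I mustn't rush is the wash. I'll wait until the amplitude is stably back at baseline and discard any cell that never gets there. Then I'll apply carbachol and measure its effect against the recovered amplitude.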